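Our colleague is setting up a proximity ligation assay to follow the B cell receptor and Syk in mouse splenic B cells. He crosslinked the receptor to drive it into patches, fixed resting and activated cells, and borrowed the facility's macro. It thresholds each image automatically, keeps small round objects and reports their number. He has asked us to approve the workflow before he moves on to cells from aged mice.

Review: The workflow needs a control comparison first. A stimulus that clusters proteins can yield larger spots with no gain in number. This macro would miss that change, and by rejecting large or irregular objects it could even report a loss.

He should remove the roundness filter and tight size ceiling, leave watershed off, and use one threshold per experiment, set from single-antibody controls and checked to retain resting spots. For every cell, he should export count, integrated intensity and mean spot area, calculated as positive area over count. Samples must be amplified together for the same time, since amplification also alters size.

Most importantly, he should compare all three measures in resting and activated cells from young mice across independent preparations. The one that separates them most reproducibly becomes the primary readout before any aged samples are analysed. He should not presume that area will win. Even for STIM1 and Orai1, where enlargement has been seen, labs get mixed results for reasons nobody has tested, so his B cells must settle the choice.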